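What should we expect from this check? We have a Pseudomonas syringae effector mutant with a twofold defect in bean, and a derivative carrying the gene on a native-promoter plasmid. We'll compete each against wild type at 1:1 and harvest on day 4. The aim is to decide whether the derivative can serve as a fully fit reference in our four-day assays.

A single early reading can make slow recovery look like none, and that may well happen here. Plasmid rescue in bean can be absent on day 4 yet look complete by day 14. Don't be surprised by an index near 0.5, although your gene may be quicker.

That misleads only someone asking whether the strain eventually recovers. You need one that is fully fit within four days, and late rescue would disqualify it just as surely as no rescue.

Keep your day-4 harvest. Correct for the inoculum ratio, and adopt the derivative only if its index exceeds the mutant's and has a tight confidence interval around 1.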